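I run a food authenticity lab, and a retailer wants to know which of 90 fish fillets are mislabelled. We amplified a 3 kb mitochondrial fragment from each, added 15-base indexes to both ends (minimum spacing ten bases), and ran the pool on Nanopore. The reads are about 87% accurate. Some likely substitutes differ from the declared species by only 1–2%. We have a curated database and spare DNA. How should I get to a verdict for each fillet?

Your verdicts depend mostly on keeping each fillet's reads apart. Ten bases of spacing makes four edits look harmless, but indels, heavily miscopied indexes and chance matches beside the index all defeat that spacing. The resulting mixtures can survive polishing and raise average consensus error about tenfold, to a level as large as your species differences. Work in this order.

1. Keep only reads in which both indexes are found within two edits. Choose the primer allowance separately.
2. Apply quality and length filters, then tally each fillet. Require 30 reads and budget for 100 or more. Ten might suggest a species, but can leave errors that matter between close relatives.
3. For fillets below 30, try three edits. If they are still short, use your spare DNA for another run instead of going to four.
4. Search individual reads against your database. A second species that also occurs elsewhere in the pool suggests index crossover, so do not report it as adulteration on that basis. Foreign DNA amplified from the fillet itself will persist however strictly you match.
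5. Generate and polish the consensuses.
6. Repeat the assignment at several tolerances. Keep below the setting where wrong species or unused index combinations take a sharply larger share. Distrust changes that looser matching causes in a well-covered fillet.
7. Sanger-sequence a few deeply covered fillets and compare, both counting and ignoring indels. Expect one or two errors per thousand bases. Rebuild those consensuses from repeated random subsets at several depths, and sequence more if accuracy has not flattened at your working depth.
8. Now compare each consensus with the declared species and its substitutes. Report fillets with too few reads as unresolved.

These settings have thin support and may not transfer exactly to fish, so do not skip steps 6 and 7. Repeat them if you change chemistry, indexes or the way foreign reads are removed. Should strict matching cost too much data, consider better-separated indexes of 20–30 bases next time.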